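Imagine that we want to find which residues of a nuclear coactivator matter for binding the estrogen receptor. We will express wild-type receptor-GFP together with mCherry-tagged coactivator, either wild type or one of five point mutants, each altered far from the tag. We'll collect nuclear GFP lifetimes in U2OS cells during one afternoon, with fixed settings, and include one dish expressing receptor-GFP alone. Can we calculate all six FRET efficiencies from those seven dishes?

You would need extra references if the mutations were in the donor fusion, since such constructs can differ in unquenched lifetime by enough to mask or mimic FRET. But look at which protein we are changing. Every mutation is on the acceptor side. The donor is the same molecule throughout, in the same cell line, compartment and session, so its baseline applies to every dish.

Take τD from the receptor-only dish and τDA from each pairing, both amplitude-weighted, and calculate E = 1 − τDA/τD. We go ahead with seven dishes.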